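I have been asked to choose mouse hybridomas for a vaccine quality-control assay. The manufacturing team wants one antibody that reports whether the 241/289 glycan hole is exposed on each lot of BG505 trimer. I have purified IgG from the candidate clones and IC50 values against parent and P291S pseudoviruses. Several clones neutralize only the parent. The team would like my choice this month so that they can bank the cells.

The customary shortcut is to take the most potent clone that fails on P291S, but that could give the team a C3/V4 antibody. The same substitution blocks that neighboring epitope, and we could spend years monitoring the wrong surface. The evidence comes mainly from a little guinea pig work, so I cannot estimate the risk in mice. I will have to test these clones.

What I need most is a pattern across independent changes. I will run the parent with S241N, P291S and T465N as separate viruses, along with single glycan deletions at 339, 363 and 392 and substitutions at 357–360 and 396. An established hole antibody should retain activity on most of the C3/V4 mutants. A broadly neutralizing antibody will tell me whether any virus has changed overall.

For each pairing, I will compute 100 × parent IC50 / mutant IC50. My flag goes at less than 50%, or lower if repeats wander almost twofold.

The clone I want loses activity on S241N and largely ignores the C3/V4 changes. Any clone impaired at 357–360 or 396 goes into a C3-region group. Within that group, needing glycans 339/392 while tolerating S241N suggests guinea pig-type C3/V4. Losing activity on T465N while largely tolerating the other knock-ins suggests C3/465, though T465N is not a proven discriminator. Some mouse antibodies spanning C3/V4/V5 barely need those glycans, so glycan independence will not clear a clone. If only P291S matters, its epitope remains unknown.

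I will check apparent glycan requirements with separate asparagine and serine or threonine mutants, expecting escape from both. Before banking, I will compare my finalist's negative-stain Fab–trimer reconstruction with reference antibodies, because S241N can block fusion-peptide antibodies too. Fab competition in both directions can add support, but it cannot decide the matter, since a C3/V4 antibody can block hole antibodies without clashing with them.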